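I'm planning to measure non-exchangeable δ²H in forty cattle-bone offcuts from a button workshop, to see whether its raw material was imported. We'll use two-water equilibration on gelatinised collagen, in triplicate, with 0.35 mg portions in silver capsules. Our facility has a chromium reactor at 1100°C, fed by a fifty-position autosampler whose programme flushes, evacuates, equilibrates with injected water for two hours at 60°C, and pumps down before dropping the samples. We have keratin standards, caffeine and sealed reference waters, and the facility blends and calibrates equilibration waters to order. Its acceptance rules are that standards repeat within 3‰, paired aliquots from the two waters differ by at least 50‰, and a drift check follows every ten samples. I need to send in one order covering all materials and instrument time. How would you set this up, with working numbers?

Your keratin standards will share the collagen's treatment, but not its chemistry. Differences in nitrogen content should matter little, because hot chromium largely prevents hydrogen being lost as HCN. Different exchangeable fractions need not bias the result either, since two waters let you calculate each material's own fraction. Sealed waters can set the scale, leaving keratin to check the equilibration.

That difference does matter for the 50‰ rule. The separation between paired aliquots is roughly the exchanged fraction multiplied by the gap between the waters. Before choosing a gap, I need to ask whether the familiar figure of a fifth for collagen belongs to a method like yours. A short equilibration without air exposure could give less, but how much less had to be measured experimentally. The few data available suggest that such systems give only 5 to 10%, typically 6%. Not every laboratory agrees, so treat your first two loads as the check. Waters 1,200‰ apart would separate pairs by 60 to 120‰, clearing the rule even at the low end.

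Have the waters calibrated near −300‰ and +900‰, and prepare 4 mg of collagen per bone. Your 240 portions need eight day-long loads, taking ten bones through each water in turn. Each load holds thirty collagens, six keratins, nine sealed waters, a blank and four caffeines bracketing every ten samples. Order 400 silver capsules, 48 keratin portions, 32 caffeine portions and 72 sealed references spanning the expected values. Correct every bone using its own measured fraction.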